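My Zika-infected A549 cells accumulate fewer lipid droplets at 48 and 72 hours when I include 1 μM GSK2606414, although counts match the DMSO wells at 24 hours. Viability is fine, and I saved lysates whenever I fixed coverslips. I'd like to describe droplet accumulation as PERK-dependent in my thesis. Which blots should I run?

Run phospho-IRE1α and total IRE1α beside PERK for all three harvests. Under your conditions, the inhibitor can leave IRE1α alone at 24 hours and then partly reduce its phosphorylation at 48 and 72, matching your droplet timing. That expectation rests on few experiments, so quantify it: percent inhibition is 100 × (1 − treated ratio / DMSO ratio), using phospho/total signals. Don't rely on ATF4 or spliced XBP1, because sensor phosphorylation outlasts both. Lowering the dose is unlikely to restore selectivity. If IRE1α is affected, say so and count droplets after PERK knockdown.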